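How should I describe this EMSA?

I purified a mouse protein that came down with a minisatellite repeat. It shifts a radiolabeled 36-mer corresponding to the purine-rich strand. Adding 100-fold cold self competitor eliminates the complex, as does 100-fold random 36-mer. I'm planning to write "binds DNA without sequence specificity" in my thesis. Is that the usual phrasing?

That sentence could mislabel a strongly selective protein. With limiting protein and saturating probe, the signal left is roughly 1/(1 + x/r), where x is competitor excess and r is how many times more weakly it binds. At your dose, a fivefold weaker competitor leaves under 5%. You also haven't tested the pyrimidine-rich strand, which might bind much better than your probe.

Measure binding directly to each strand, the duplex, and scrambles matched for length and composition. Include different repeat counts at fixed length. With surface plasmon resonance, load about 60 response units of each biotinylated DNA, titrate protein concentration P to bracket each Kd, and fit equilibrium responses to R = Rmax × P/(Kd + P). Report ratios of apparent Kd values, or a lower bound on Kd where binding is too weak to fit. Check any tag separately.

Your interpretation may survive, since it isn't known how often such gels mislead. Until then, write: "The protein binds DNA, including unrelated DNA supplied in excess. Its sequence preference remains undetermined."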